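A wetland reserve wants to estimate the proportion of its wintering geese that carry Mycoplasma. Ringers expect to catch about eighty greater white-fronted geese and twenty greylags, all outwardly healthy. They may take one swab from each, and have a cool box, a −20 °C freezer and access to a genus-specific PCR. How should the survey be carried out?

The design asks a local sample to establish something about an entire animal. That works only if the sample comes from where the organism resides. Otherwise the survey measures how often it strays to the sampled surface, which can be far below how often it is carried.

For these birds, the tempting surface is the throat, because the best-known avian mycoplasmas are respiratory. Goose mycoplasmas, however, are associated with the cloaca and reproductive tract. A throat survey could overlook some nine tenths of detectable carriers and make a common organism appear scarce.

The ringers should swab the cloaca, where carriage is common in healthy wild geese. A sterile synthetic swab is passed gently 1–2 cm into the vent and rolled against the wall. It goes into PCR-compatible medium, then the cool box, and reaches the freezer that day. Each reaction needs an internal amplification control, because faeces can inhibit PCR. The evidence is limited, and weaker for greylags than for white-fronts, so any fresh hunted greylags should be swabbed at both sites as a check. Results are reported as positives divided by birds tested, separately for each species and swab site.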